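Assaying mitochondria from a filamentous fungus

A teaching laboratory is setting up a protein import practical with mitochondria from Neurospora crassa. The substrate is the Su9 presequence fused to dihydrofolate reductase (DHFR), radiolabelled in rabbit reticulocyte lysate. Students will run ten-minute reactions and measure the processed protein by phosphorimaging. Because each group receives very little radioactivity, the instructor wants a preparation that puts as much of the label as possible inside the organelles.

The important detail is that a strong presequence has been synthesised in a mammalian cell extract. Such presequences probably recruit factors from the extract that keep the precursor soluble and help deliver it. Precipitating with ammonium sulfate and dissolving in 8 M urea seems helpful because it unfolds DHFR, but it can reduce Su9-DHFR import, most likely by removing those factors. The instructor should therefore hand out untreated, undiluted lysate.

Each reaction is performed in the same order.

1. Warm about 50 µg of mitochondria for ten minutes in import buffer containing 2 mM ATP and 2 mM NADH. The yeast temperature of 30°C is a starting point. Avoid protease pretreatment, which damages surface receptors such as Tom70.
2. Pipette the lysate straight into this suspension and mix immediately. Do not distribute it as a diluted working stock, in which precursor may aggregate. Begin at 1% by volume, then titrate lysate and mitochondria until the signal levels off.
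3. Stop with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
4. Treat with proteinase K at 100 µg/ml for 30 minutes on ice, inhibit the protease and collect the mitochondria for electrophoresis. Process a control lacking membrane potential too, because folded DHFR can survive digestion without entering.
5. Calculate efficiency as (protected mature signal ÷ total input precursor signal) × (methionines in precursor ÷ methionines in mature protein).

This advice rests on a few DHFR fusions imported into yeast mitochondria, and the mechanism is less certain for Su9 than for Oxa1. Before the class, split one translation, denature half and import both halves into the Neurospora preparation. Choose by absolute protected signal, which also counts material lost during precipitation. If both signals are poor, spin precursor diluted without mitochondria at 30,000g for 15 minutes and look for aggregates in the pellet.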